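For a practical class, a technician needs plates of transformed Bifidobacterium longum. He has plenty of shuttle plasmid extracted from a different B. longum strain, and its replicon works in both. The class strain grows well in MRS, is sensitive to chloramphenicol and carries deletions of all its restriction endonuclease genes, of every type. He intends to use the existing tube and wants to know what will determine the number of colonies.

Expected colonies equal the cells receiving plasmid, multiplied by the fraction in which it escapes restriction, the fraction establishing it and the fraction plated. Donor methylation acts mainly on the escape term. In a restricting recipient, another strain's pattern can push that term below its value for unmethylated DNA, which is why unmatched donors normally give way to dam⁻ dcm⁻ E. coli.

This recipient has no restriction endonucleases, so the term is about one for either source. He should use the existing tube. Cell competence, DNA dose and recovery will chiefly set his yield.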